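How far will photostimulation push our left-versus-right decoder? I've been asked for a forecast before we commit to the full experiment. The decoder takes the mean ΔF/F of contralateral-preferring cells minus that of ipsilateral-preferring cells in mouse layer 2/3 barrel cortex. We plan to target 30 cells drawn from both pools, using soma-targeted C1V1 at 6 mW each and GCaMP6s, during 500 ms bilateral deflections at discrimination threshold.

I should predict each cell class separately before running the decoder, starting with no discount for well-driven contralateral targets. On average, they reach their light-only response (P) plus their whisker-only response (S). Ipsilateral-preferring and untuned targets end up about 0.1 ΔF/F under that sum.

This asymmetry feeds straight into a difference score. Suppose activated targets make up half of each pool. An equal deduction from all targets would cancel, whereas the real shortfall lowers only the ipsilateral pool, by 0.05. I would misplace the targets' contribution by 0.05 ΔF/F, toward the ipsilateral side.

The untargeted members matter as well. Whisker-responsive neighbours shed about a fifth of their response, and those preferring the contralateral side are also suppressed.

First I'll get a few pilot sessions with light, bilateral, combined (C), blank and unilateral trials interleaved, classify activated targets by side, and check D = P + S − C in each class. Provided that matches expectations, I'll feed the decoder P + S for well-driven contralateral targets, P + S − D for other targets and about 0.8 × S for responsive neighbours, then report the change from its whisker-only score.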